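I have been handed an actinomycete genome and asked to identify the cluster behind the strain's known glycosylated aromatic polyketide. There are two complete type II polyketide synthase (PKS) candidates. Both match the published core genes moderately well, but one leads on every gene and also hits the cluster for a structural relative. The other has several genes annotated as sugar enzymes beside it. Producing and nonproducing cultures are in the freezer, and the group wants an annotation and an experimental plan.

The sugar genes sit beside the weaker match, and that interests me more than the ranking. Core genes are conserved across different products, so moderate identity mostly tells me about ancestry. The real producer could lose every comparison and have no hit to the relative.

First I will list the enzymes needed for our molecule's particular sugar and search the entire genome with characterized examples, using tblastn. I want full-length genes grouped together, with a glycosyltransferase nearby.

If that set lies with the second cluster's ketosynthase, chain length factor and acyl carrier protein, my hypothesis is that this cluster makes the whole molecule. It is tempting to let the better match build the backbone and the other attach the sugar. But the second cluster already has backbone machinery, and I would need a missing function or an experimental reason to involve both. If the search cannot separate them, I will write "unresolved."

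I still have to test this, since the reasoning rests on little evidence and other labs have had mixed results. I will compare transcripts or proteins from both candidates in the frozen cultures. If the clusters are silent, I will overexpress SARP family activators in several media, alongside an empty-vector control. Then I will inactivate the ketosynthase of whichever cluster follows production, confirm that the compound disappears, and restore it by complementation.

Finally, I will express the entire cluster in another host, with and without the activator. An empty extract could simply mean that the genes stayed off, so it would not establish a need for the other cluster.

Throughout, I will also track mycothiol-derived N-acetylcysteine adducts at the parent mass plus 163.03 Da, or plus 161.01 Da after oxidation. Their genes can lie elsewhere, so they stay off my initial enzyme list.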